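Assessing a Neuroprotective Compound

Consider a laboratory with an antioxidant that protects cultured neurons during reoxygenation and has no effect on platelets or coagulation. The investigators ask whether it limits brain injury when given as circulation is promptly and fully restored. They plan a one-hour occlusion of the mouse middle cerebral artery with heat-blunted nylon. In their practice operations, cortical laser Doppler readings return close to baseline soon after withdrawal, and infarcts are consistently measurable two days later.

The choice of filament follows from what the treatment is supposed to do. Good spontaneous reflow is a problem when a drug is meant to improve flow by opposing thrombosis. Uncoated nylon obstructs mainly mechanically, so controls may recover to within about a fifth of baseline, leaving little benefit to detect. For those experiments, preliminary evidence favors a coat of about 5 µg of fibrillar collagen, applied by repeated dipping in a 1 mg/ml suspension and air-drying.

Here, the question requires prompt, complete reperfusion, and the outcome is tissue injury. The returning blood delivers the compound and creates the conditions in which it should act. Persistent thrombosis would interfere with both. The ordinary bare filament is therefore correct, and the procedure is as follows.

1. For mice of 20–25 g, cut 6-0 nylon into pieces about 20 mm long. Heat-blunt, mark and disinfect them, and check that the tips are uniform.
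2. Set group sizes from the variability of control infarcts, then randomize animals to coded compound or vehicle.
3. Under anesthesia, with temperature control and analgesia, record baseline flow. Express later readings as 100 × signal / baseline.
4. Advance the filament until flow falls below 20%, and leave it for 60 minutes.
5. Withdraw it, give the assigned treatment, and monitor flow for a further hour.
6. Apply preset exclusions for perforation and failed occlusion, and account for all deaths.
7. At 48 hours, obtain blinded neurological scores and infarct volumes corrected for swelling. Report group differences with confidence intervals.

Similar, high reflow in both groups is expected in this design. Smaller infarcts and better function in treated animals would then support protection of the reperfused tissue.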